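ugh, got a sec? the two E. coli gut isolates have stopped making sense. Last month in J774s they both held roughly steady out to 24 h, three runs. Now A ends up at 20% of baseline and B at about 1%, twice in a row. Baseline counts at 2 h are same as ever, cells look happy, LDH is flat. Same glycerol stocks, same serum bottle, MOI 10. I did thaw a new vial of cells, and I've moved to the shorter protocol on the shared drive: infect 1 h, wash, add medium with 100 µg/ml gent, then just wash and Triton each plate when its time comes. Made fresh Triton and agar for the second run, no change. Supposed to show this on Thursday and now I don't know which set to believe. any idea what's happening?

My bet is the gentamicin. The short protocol leaves 100 µg/ml on throughout, enough to accumulate in macrophages and kill intracellular bacteria by 24 h while baseline and LDH look normal. Did your old protocol step down or wash it out?

1. Run both isolates with continuous 100 versus one hour at 100, three washes, then either drug-free medium or 10 µg/ml, plating at 2 and 24 h. Even the low dose may reduce counts, but E. coli can regrow without it, so plate supernatants too and add a 6 h point. Infect by Monday or Tuesday for Thursday counts.
2. Check gentamicin MICs alongside, since greater sensitivity could explain B.
3. If removing the drug doesn't restore survival, suspect the new cells. Compare another vial and test for mycoplasma.

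If the old protocol did lower or remove the drug, show those three runs on Thursday, and flag the new pair as a probable protocol effect you're testing.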